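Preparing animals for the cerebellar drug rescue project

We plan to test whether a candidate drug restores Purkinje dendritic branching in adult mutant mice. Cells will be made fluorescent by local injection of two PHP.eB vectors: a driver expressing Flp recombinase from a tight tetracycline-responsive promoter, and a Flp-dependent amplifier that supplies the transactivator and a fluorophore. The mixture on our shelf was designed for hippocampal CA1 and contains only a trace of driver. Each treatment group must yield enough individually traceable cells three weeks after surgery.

Titrate the driver in the cerebellum before enrolling treatment groups, beginning at a driver:amplifier ratio of 1:30. Purkinje cells take 30–300 times more driver than CA1 cells for similar sparseness, so the shelf mixture may label too few.

1. Check both titres and correct the volumes. The ratios assume driver at 1.85 × 10^13 vg/ml and amplifier at 1.33 × 10^13 vg/ml.
2. Combine 3 µl of neat amplifier with 1 µl of driver diluted tenfold and 1 µl of a constitutive marker diluted twofold. Choose a second colour for the marker so that infected cells can be counted independently.
3. Make 1:300 and 1:3,000 with driver diluted a hundredfold and a thousandfold. Leave everything else alone, so the comparison reflects driver dose.
4. Deliver 250 nl directly into the cerebellum, because the retro-orbital route labels almost nothing with these vectors.
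5. At three weeks, divide labelled Purkinje cells by marker-positive Purkinje cells. Exclude interneurons, since some also light up at 1:30.
6. Select the ratio at which arbors can be told apart, and give it to both drug and vehicle groups.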